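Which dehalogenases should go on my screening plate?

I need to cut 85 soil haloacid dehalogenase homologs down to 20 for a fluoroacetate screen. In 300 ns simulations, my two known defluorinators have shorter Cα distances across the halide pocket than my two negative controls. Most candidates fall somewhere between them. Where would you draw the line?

Such distances come from proteins flexing around a shared fold, and their averages vary among homologs whether or not they cleave carbon–fluorine bonds. Four controls can easily fall into two tidy groups by chance. Across the family the groups overlap, so I would draw no line. Picking the positives' clade is also unreliable. Part of the specificity lies away from the pocket, particularly near the C-terminus.

Use a model that sees the entire protein. Collect every assayed homolog you can, negatives included, and make a structure-aware alignment with your candidates without trimming the ends. Discard constant columns and one-hot encode the others. Train a random forest with 1,000 trees, cross-validating features per split, node size and splitting rule. Repeat stratified 80/20 splits, but also withhold whole clusters, since close relatives flatter accuracy. Compare it with nearest-homolog prediction, and just maximize diversity if both do badly.

If the forest holds up, take about sixteen dissimilar high scorers, ideally above 0.8, and four lower ones. Few such predictions have been checked experimentally, so treat your plate as the test and retrain afterward.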